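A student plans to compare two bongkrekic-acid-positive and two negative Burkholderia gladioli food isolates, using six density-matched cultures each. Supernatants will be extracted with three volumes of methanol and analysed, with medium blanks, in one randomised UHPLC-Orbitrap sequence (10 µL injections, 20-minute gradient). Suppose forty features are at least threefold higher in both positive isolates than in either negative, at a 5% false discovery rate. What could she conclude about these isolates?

One thing to weigh is instrument drift. Her 24 samples, plus blanks and re-equilibration, will take roughly 10 to 14 hours, during which sensitivity and retention times can move. To create this result, though, drift would need to approach threefold and line up with the groups. Over a run of that length, changes of a few tens of percent at most are more typical, and randomisation spreads them across all four isolates. Drift could obscure some small differences, but it is not a credible source of forty large ones shared by both positives.

The other consideration is how far the comparison reaches. Six cultures establish how reproducibly each isolate behaves, but there are still only two isolates per category. The positives could share features through ancestry, independently of bongkrekic acid. That would matter for a claim about general markers of toxigenic strains, but it does not weaken a comparison of these four. Density matching and medium blanks also make biomass and medium background unlikely explanations.

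She can conclude that, under these culture conditions, the two positive isolates have reproducibly different extracellular metabolite profiles from the two negatives, with forty features at least threefold higher at a 5% false discovery rate. These probably represent fewer than forty compounds, since adducts, isotopes and fragments can appear separately, and some may belong to bongkrekic acid itself. They are reasonable candidate markers to annotate and check in further isolates.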